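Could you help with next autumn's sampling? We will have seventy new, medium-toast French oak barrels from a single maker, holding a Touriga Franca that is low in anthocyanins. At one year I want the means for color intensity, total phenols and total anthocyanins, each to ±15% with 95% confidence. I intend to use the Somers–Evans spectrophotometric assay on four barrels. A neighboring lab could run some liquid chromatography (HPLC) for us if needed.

Most people would start with four barrels and add repeat assays if the numbers looked untidy. Four will cover color intensity and total phenols. But in this wine, after a year in such oak, Somers–Evans anthocyanins vary about ten times more, with a between-barrel coefficient of variation (CV, standard deviation over mean) of roughly 30–50%. Repeats of one sample vary by only about 15%, so more of them cannot replace barrels.

Other barrel-aged reds can give anthocyanin CVs of just 3–10% by HPLC, so pilot it before expanding.

1. Near the year's end, take two separate draws from each of six matched barrels.
2. Run Somers–Evans in triplicate, with each barrel's two draws on different days.
3. Have the same samples analyzed by HPLC.
4. Calculate a rough between-barrel CV for each assay, and compare the paired draws.

Should Somers–Evans come in at about 10% or less, keep it and use five barrels. If it is higher and paired draws disagree as much as barrels do, correct your handling and day-to-day consistency, then repeat the pilot. When draws agree, try HPLC first if it alone is tight, and plan more barrels if both assays vary widely.

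Then solve n = (t × CV/15)², with CV in percent and Student's t at n − 1 degrees of freedom. A CV of 40% calls for about 30 barrels. If that is beyond you, accept a wider interval, or lead with color intensity if it answers your question.

"Do we actually know why it jumps around so much?"

The cause isn't settled. The assay subtracts scaled sulfite-resistant color from total color in acid, and a small remainder may magnify modest differences, perhaps from oxygen entry or sample handling. You can choose an assay without resolving that, so book HPLC for the twelve pilot samples.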